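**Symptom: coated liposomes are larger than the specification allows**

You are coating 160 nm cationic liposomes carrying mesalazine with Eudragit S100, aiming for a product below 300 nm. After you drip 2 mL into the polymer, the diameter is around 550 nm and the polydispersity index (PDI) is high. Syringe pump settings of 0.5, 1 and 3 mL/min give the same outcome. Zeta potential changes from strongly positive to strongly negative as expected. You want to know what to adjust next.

The telling detail is that even your highest setting takes 40 seconds to deliver the sample. For most of that time, fresh positive liposomes are falling among ones that polymer has already turned negative, and the two probably bind. All three settings may share this fault, so their agreement does not clear the pump rate. Spare polymer alone will not stop it.

1. Recheck the size, PDI and zeta potential of the bare liposomes, so that you have a sound point of comparison.

2. Put the polymer in the receiving vial. A good starting recipe is 2 mL of 2.5 mg/mL S100 in 100 mM phosphate at pH 8, to receive 2 mL of 5 mM lipid. Have it stirring on ice at 1000 rpm, and continue for 30 minutes after addition.

3. **Cut the delivery to a few seconds.** This is the key test, because liposomes that turn negative together should repel each other. Try 15 mL/min, which is 250 µL/s and takes eight seconds (volume divided by rate). Also try emptying the syringe in one quick push. Repeat each several times beside a dripped control.

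4. Adopt whichever reliably leaves size and PDI nearest the bare values, allowing for some growth from the coat. Do not rank by zeta potential, which can look equally good in clumped batches. Rule out rate only if the quickest delivery is no better.

5. If the product is still too large, raise the stirring speed, dilute the liposomes or increase their charge. Lipid near 10 mM can aggregate visibly.

6. Try both less and more polymer, leaving other settings alone. Around 0.25 mg/mL S100 risks visible clumps, but gains above 2.5 mg/mL are unproven, and some polymers give larger particles as concentration rises.

7. Examine the final preparation by electron microscopy, since a good PDI can conceal clusters.

This remedy rests on a single bench-scale formulation, and the best rate is unknown. Your dripped control will show how much you gain.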